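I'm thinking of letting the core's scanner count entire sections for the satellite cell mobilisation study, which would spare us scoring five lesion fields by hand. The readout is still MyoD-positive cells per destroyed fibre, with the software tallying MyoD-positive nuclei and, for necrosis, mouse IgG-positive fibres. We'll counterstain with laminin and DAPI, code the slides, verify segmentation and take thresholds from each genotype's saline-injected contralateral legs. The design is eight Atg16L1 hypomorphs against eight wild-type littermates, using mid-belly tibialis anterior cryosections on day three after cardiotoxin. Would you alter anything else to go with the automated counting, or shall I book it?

Five lesion fields are chosen by someone who can see that the tissue is destroyed. A whole section also contains the lesion margin and surviving muscle, where the software will call any IgG-positive fibre necrotic.

If the hypomorphs came back with fewer MyoD-positive cells per destroyed fibre, I would want to read that as poor mobilisation. But IgG entry shows only that a membrane became permeable. Autophagy helps maintain muscle fibres, and Atg16L1 contributes to membrane repair, so hypomorph fibres might leak after a marginal toxin dose that wild-type fibres withstand. Those fibres would enlarge the denominator while recruiting few satellite cells, giving the same low ratio with entirely normal mobilisation. That is only a risk, but it follows genotype, so eight animals a side would not average it away.

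The saline legs account for background staining and baseline leakiness, but they never encounter toxin. Coding removes observer bias, and verified segmentation handles differences in fibre size, yet a correctly outlined, IgG-positive fibre can still be alive.

If the genotypes looked identical instead, the same extra fibres could be masking a stronger response in the hypomorphs. MyoD-positive cells in spared muscle could also blur a deficit, since their contribution would vary with how much of the section the injection reached. Both outcomes depend on tissue that hand selection used to exclude. Within the lesion, IgG is much more likely to mean destruction, and although clearance of dead fibres by day three affects the count, that was equally true by hand.

I would book the scanner, with one change to the analysis. On the coded images, outline the lesion using disrupted fibre architecture and dense infiltration in the laminin and DAPI channels, with IgG and MyoD hidden, and take both counts only inside that outline. This should cost a few minutes per section, and it samples the entire lesion while keeping the ratio close to what it meant before.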